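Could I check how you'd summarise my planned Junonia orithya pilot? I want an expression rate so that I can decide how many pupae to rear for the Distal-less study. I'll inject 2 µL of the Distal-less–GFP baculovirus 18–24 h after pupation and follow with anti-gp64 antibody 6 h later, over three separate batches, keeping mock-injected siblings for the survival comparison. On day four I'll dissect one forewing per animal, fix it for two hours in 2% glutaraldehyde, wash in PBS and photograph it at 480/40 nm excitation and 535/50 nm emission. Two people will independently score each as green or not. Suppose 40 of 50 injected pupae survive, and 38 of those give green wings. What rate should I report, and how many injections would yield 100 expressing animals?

The arithmetic gives 38/40, or 95% of survivors, and 38/50, or 76% of injections, which would suggest about 132 injections for 100 animals. That depends on green meaning GFP, so consider what the wing goes through before you photograph it.

For four days, any infected cells can accumulate the fusion protein. Living wing tissue and attached cuticle have some fluorescence of their own, but this is usually modest or localised enough for real GFP patches to be distinguished. Alone, it would probably not make nearly every wing positive.

The wing then spends two hours in 2% glutaraldehyde. The fixative penetrates and crosslinks proteins in infected and uninfected cells alike, forming conjugated products that fluoresce strongly green-yellow under blue light, right through your filter set. These products are covalently bound, so PBS will not remove them, and fixation may also dim the real GFP. By the time you image it, even a wing that never met the virus is likely to be green. Both scorers would agree, and your mock siblings would not reveal the problem because they are only used for survival.

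I would therefore report 80% survival and no expression rate from this protocol. The 38 green wings most likely reflect fixation, and the true number expressing could be anywhere from none to nearly all, so 132 injections could leave you far short. Image the wings live or freshly dissected in saline, or after brief fixation in fresh formaldehyde, and set the threshold using identically handled mock wings scored blind alongside them. Confirm a subset by anti-GFP staining with a far-red label or by RT-PCR for the fusion transcript. Then divide 100 by the confirmed fraction of injected pupae that express. For illustration, 10 true positives out of 50 would mean about 500 injections, before adding a margin.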